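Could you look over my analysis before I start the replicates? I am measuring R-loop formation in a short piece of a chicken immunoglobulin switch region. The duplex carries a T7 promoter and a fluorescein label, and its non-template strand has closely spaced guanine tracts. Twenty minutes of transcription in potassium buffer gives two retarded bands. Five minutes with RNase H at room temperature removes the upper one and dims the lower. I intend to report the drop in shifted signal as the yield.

That drop probably understates your yield. Closely spaced tracts can fold the displaced strand into a stable G-quadruplex, and such R-loops can withstand a gentle digest. Your leftover lower band may well be one.

Take the yield from the sample that received no RNase H. Excite fluorescein directly, add both retarded bands, divide by the whole lane's signal and multiply by 100. Give each band's share too, specifying twenty minutes of transcription.

To justify counting them, add three lanes to your replicates. With 1 mM ITP and 4 mM GMP replacing GTP, neither band should form. With 7-deaza-GTP and GMP, only the lower should form. Untranscribed DNA, cooled from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200, marks quadruplex alone and should run well below both. If these controls conflict, look for labelled RNA in the survivor before including it.

Not every lab sees this protection. Follow your own digestion over time at 25 °C and 37 °C, with that marker alongside.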